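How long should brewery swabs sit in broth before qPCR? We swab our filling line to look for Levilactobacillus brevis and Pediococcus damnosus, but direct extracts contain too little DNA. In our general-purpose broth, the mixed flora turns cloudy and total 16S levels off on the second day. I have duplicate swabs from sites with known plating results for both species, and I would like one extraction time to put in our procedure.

Most people would extract on day two, since the broth looks finished. However, cloudiness and total 16S mainly report the most numerous organisms. A scarce *Pediococcus* could go on multiplying without visibly moving either measurement, and you could pass a contaminated filler as clean.

Put each duplicate swab in its own broth. Remove an aliquot immediately and then daily, carrying on for several days beyond the plateau. Assay both species and 16S, loading the same amount of DNA each time. For each species, draw one curve for plate-positive sites and another for plate-negative sites, since numerous clean sites would swamp a combined median. Adopt the time when both targets are jointly highest in the positives and well separated from the negatives. Extend the series if either is still climbing.

Test both even if your broth is not their recommended medium. Such recommendations can mislead in mixed samples: the cattle bacterium *Histophilus somni* can increase from swabs without its usual CO₂ and supplements. Only your curves will show whether your broth suffices.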